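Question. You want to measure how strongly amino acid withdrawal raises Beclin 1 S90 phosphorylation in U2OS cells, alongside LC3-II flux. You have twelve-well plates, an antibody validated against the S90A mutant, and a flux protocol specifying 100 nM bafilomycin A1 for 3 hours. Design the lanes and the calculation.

Model answer. Antibody specificity is the usual concern, but the mutant has settled that. The difficulty is that a reagent needed for one readout acts on the living cells that supply the other. Measuring tools can stimulate the very system they report on. Slow calcium indicators, strongly expressed, make neurons in the mouse dentate gyrus more excitable while recording their activity.

If the lysosomal blocker similarly stimulates initiation signalling, a treated reference will be too high and the response may be understated.

Bafilomycin does induce phospho-S90 in fed cells under these conditions. Prevention by N-acetylcysteine suggests that reactive oxygen species are responsible. Run four conditions: fed and starved, each with vehicle or drug. Obtain flux in each medium by subtracting vehicle LC3-II from drug-treated LC3-II, after correcting for loading. For signalling, normalise phospho-S90 to total Beclin 1, and divide starved by fed using only the vehicle lanes.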